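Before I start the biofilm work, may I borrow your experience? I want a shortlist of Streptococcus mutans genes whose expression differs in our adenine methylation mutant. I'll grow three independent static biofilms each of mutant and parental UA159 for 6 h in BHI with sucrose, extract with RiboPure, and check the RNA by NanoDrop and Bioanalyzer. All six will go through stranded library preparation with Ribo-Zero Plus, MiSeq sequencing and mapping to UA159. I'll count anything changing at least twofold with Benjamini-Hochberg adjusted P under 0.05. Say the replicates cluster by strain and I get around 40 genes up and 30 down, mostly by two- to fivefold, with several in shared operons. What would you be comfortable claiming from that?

Let's start with what we count: each gene's share of the sequenced RNA, averaged across a six-hour biofilm. If the strains did not differ, we would expect intermingled replicates and few or no hits beyond the disrupted locus. Instead we have about 70, with operon neighbours among them.

What else could produce that? Leftover ribosomal RNA can consume MiSeq reads, but that mainly hides weakly expressed genes. Residual DNA from the matrix would generally flatten differences, and we can spot it as reads on both strands. Neither readily creates reproducible two- to fivefold changes in both directions.

Could the mutant's biofilm simply be at a slightly different density or pH? That might contribute some hits, but they would still be real expression differences between the strains under these conditions, which is what we set out to list.

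So we can comfortably claim a shortlist of about 40 genes with higher and 30 with lower transcript abundance in the mutant than in UA159, in six-hour sucrose biofilms. We should set aside any genes we deleted, and treat operon members moving together as one supporting pattern. Whether methylation controls them directly, and whether they alter the biofilm, are questions for follow-up work.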